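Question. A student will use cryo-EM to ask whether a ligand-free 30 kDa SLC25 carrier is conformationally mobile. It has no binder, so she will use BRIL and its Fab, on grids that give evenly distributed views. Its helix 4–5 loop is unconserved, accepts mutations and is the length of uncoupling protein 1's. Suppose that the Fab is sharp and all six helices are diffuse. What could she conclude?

Model answer. Preferred orientation would be the usual suspect, but the views are even.

The difficulty is that motion is being measured against an appended reference. A rigid object rocking on its mount gives a blurred average, just as an object that changes shape does. Here BRIL and its Fab are the reference, and the junctions may rock even if predicted to be helical. She would overestimate the carrier's mobility, and could report an artefact as transport dynamics. No conclusion about internal motion follows.

She should change the attachment by grafting in the helix 4–5 loop of uncoupling protein 1, which a published nanobody recognises. This probably holds more rigidly and can reveal side chains, though it is demonstrated for only one carrier. The graft should cover about 20 residues, preserve register, omit linkers and include nearby supporting substitutions. She should enlarge the nanobody by adapting its framework to the universal Fab, NabFab, and adding that Fab with its elbow-stiffening nanobody. After confirming coelution and wild-type activity, she should check the overall conformation against the coarse BRIL map, and see whether the helices sharpen.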